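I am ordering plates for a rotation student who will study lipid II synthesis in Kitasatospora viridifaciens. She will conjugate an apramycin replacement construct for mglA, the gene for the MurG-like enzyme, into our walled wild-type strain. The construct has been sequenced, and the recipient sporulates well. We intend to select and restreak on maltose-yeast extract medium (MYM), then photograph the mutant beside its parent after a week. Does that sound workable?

Yes, go ahead on MYM. Recovery becomes a problem in this species when murG is deleted and MglA must take over, and that deletion calls for selection on high-sucrose medium. Your student is removing mglA from the wild type, so MurG keeps doing its usual job, and this deletion is readily obtained on MYM.

She should select with apramycin, counterselect the donor with nalidixic acid, and restreak to find resistant colonies that have lost the backbone. Once PCR shows that no intact mglA remains, she can compare independent mutants with the parent as planned.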